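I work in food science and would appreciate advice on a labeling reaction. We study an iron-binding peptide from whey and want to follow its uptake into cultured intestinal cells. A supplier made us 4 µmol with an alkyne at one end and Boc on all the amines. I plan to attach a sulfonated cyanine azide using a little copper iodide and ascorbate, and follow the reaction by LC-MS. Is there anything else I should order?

Peptides that bind iron may also capture copper, and blocking their amines leaves other binding groups available. Your coupling could therefore return only unreacted alkyne. Order 2,2′-bipyridine and use it on the first attempt.

Put the peptide and 8 µmol of azide in 0.5 mL of DMF under argon. As an initial estimate, add 0.8 µmol of copper(I) iodide already mixed with 0.8 µmol of bipyridine, then 1.6 µmol of sodium ascorbate. Sample after two hours at room temperature, moving to 60°C if little has reacted. You want the alkyne replaced by a dye-absorbing peak whose mass equals both partners together. With that confirmed, purify on C18, deprotect with acid after testing the conjugate's stability, and repurify.

Should it stall, see whether your peptide inhibits coupling of a simple alkyne. If so, try more copper-ligand complex or THPTA. If the simple alkyne also fails alone, examine your reagents and oxygen exclusion.

The trapping explanation is unproven and not every lab finds a ligand necessary, so compare a small ligand-free sample yourself.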